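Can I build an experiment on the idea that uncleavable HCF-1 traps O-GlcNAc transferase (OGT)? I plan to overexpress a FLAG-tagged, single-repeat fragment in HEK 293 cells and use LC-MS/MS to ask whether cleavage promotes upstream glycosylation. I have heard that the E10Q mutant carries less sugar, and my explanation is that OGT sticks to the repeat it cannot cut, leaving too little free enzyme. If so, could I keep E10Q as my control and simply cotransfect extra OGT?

Trapping is the likely explanation, but it is not certain enough to support that rescue. Cleavage-site mutants do bind OGT more tightly in vitro, and in cells they probably hold it away from nearby targets. A cell-wide shortage is only a possibility, and expression or localization could contribute, so extra enzyme might not repair the control.

What you can build on is that replacing glutamate 10, even with glutamine or aspartate, lowers upstream glycosylation, whereas blocking cleavage by removing docking leaves it nearly unchanged.

1. Check tryptic coverage before ordering DNA. If the serine- and threonine-rich region needs engineered lysines, put them in every construct and verify that they alter neither cleavage nor overall glycosylation.
2. Make your main control by changing repeat threonines 17, 19, 21 and 22 to alanine, keeping glutamate 10. The upstream region binds OGT on its own, so it can still be modified.
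3. Make a second control that deletes the whole recognition sequence, including the docking residues.
4. Express both beside wild type at matched levels, and confirm that neither is cut. E10Q can run alongside them.
5. Analyze each mutant, the wild-type precursor and its cleavage product separately by LC-MS/MS.
6. For the same upstream peptide, divide each glycoform's signal by the sum of all forms, including the unmodified one.

Similar distributions in wild type and the two new controls mean that cleavage has little effect, and a drop confined to E10Q is a mutation artifact. That is the pattern to expect, though it is best established for one upstream peptide.

If you also compare binding in vitro, include UDP-GlcNAc, because omitting it or using UDP masks the tighter interaction. For your main question, leave out the extra OGT and order the docking mutant and the deletion.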